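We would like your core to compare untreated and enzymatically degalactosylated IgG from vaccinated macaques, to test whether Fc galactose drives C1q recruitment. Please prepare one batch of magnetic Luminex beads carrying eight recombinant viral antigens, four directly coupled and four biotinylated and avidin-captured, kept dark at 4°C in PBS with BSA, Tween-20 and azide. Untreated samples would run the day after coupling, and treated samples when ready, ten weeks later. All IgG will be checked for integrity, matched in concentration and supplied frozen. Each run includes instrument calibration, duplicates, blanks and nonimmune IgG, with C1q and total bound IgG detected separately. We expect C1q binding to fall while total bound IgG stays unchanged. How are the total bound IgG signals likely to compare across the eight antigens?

Removing Fc galactose should leave Fab binding alone, and a typical anti-IgG detector should barely notice, so on equivalent beads I'd expect each antigen to give its own characteristic signal before and after treatment. Your integrity checks and concentration matching cover gross damage or loss during digestion.

But will the beads be equivalent? Darkness protects their dyes, and azide stops microbial growth. Azide also inhibits peroxidase, though that's irrelevant to a fluorescent readout. BSA and Tween limit sticking, but this is still ten weeks in liquid with detergent, during which recombinant viral proteins can unfold, shed subunits or lose conformational epitopes. Direct coupling keeps a protein attached without guaranteeing its shape. Avidin capture may be gentler, but it adds another protein that must stay intact and a noncovalent link that could slowly leak. So I wouldn't predict a tidy four-versus-four split, because much depends on each antigen's own stability.

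Would the controls catch that? Calibration checks the instrument, duplicates share the same aged beads, and blanks and nonimmune IgG report background. None measures how much recognizable antigen remains. Meanwhile, every untreated sample meets fresh beads and every treated sample meets old ones, so antigen decay would lower C1q just as your hypothesis predicts.

Could we divide C1q by bound IgG? Not reliably, because C1q needs several neighboring Fc regions, so a modest drop in IgG density can cause a much larger drop in recruitment. Even the ratio could fall without galactose playing any part.

On this schedule, then, I'd expect total bound IgG to change unevenly, holding up on some antigens and falling, perhaps substantially, on others. We can't tell beforehand which ones.

Since the IgG is frozen anyway, let's hold the untreated samples until the treated ones are ready, couple the beads then, and run each pair on the same plate the next day. That way bound IgG should match within pairs for all eight antigens, and a fall in C1q becomes interpretable.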